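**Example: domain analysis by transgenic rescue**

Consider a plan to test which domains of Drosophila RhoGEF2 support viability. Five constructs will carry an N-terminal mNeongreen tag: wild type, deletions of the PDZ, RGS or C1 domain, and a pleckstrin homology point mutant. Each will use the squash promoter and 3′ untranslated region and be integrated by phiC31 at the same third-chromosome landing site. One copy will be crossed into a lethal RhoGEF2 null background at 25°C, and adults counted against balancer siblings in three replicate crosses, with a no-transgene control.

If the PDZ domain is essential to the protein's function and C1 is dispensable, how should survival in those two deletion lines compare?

Differences in dose could in principle imitate a domain requirement. However, your constructs share a promoter, untranslated region, landing site and copy number, so transcription should be closely matched. A deletion could still destabilise the protein, but abolishing rescue would probably take a substantial loss, which is not especially likely on removing a self-contained domain. The mNeongreen signal lets you check this easily.

Maternal RhoGEF2 from heterozygous mothers will carry null embryos through early development, but it cannot mask the adult result, because the null is lethal despite that supply. Your no-transgene cross confirms this.

On your assumptions, the PDZ deletion should give essentially no null adults, like the no-transgene control, while the C1 deletion should survive about as well as the wild-type transgene line. If both parents carry a homozygous-lethal balancer, full rescue means about one non-balancer adult per two balancer siblings among flies inheriting the transgene. Use the wild-type construct as your benchmark, since its rescue may fall short of that ratio.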